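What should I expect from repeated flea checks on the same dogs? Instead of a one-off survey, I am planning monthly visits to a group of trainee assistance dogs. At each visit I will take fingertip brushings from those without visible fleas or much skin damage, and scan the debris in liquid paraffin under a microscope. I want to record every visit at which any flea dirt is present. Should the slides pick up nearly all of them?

Expect negative slides at a good many visits where another test would read positive. Each visit still produces a fingertip brushing from an outwardly flea-free dog, and in such samples wet blotting paper is positive more often than microscopy. The gap is mainly in light contamination, while either test will do for heavy contamination. With halved samples, slides flag only around half of the dogs positive by either test, and paper flags around nine in ten.

Build paper into your visits from the start:

1. Work your fingertips vigorously over the entire dog above a clean surface. Pick out hair and exclude bloody crusts.
2. Reserve debris before you add any paraffin, and spread it on folded white blotting paper, 37 × 100 mm.
3. Apply three drops of sterile water and leave it to dry for ten minutes.
4. Tap away the debris if needed and look for reddish halos.
5. If paper alone is positive, look the dog over for scratches or bleeding.

The reason for the gap is unsettled. A spreading halo may be easier to notice than a speck in oil, or some halos may come from crusts. To find out which applies to your extra positives, halve the first round of brushings and read the two tests blind. Scan one half at ×40 in paraffin under a 22 × 22 mm coverslip. View the paper half at ×40 before wetting it, marking crusts and dark red, round or comma-shaped particles. A halo from such a particle indicates dirt, one from a crust is false, and one from an unmarked place is inconclusive.

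Splitting gives each test less chance of catching a trace, so it isn't necessarily better than testing everything one way. Still, either half can be the sole positive. If your extra halos prove to be dirt, start by running both tests at each visit and recording either positive.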